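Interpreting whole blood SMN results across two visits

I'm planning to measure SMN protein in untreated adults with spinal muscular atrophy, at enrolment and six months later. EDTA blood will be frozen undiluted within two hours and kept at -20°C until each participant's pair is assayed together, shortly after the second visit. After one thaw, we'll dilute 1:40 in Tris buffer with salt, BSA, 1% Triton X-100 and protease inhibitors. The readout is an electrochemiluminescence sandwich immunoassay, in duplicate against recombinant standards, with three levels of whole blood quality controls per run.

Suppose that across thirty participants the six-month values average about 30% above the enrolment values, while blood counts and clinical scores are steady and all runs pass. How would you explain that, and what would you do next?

My first thought is that untreated adults have little reason to gain 30% in SMN together. Blood SMN depends on cell numbers, but the counts are steady. Assaying pairs together removes run differences, yet leaves one systematic difference: every enrolment sample has spent about six months at -20°C, while its partner has spent days or weeks there.

How much loss would I need? A ratio of 1.30 means the older sample retains 77% of its signal, a loss of roughly 4% a month, or a half-life near sixteen months. That is slow enough to escape a short stability check. For comparison, if individual paired changes scatter by roughly 20%, the mean of thirty should wander by only about 4%. The two hours before freezing apply to both visits and should cancel.

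Is that decay plausible? At -20°C, blood retains an unfrozen fraction in which solutes are concentrated roughly tens of times. Ruptured cells release proteases and haem into it, allowing cleavage, oxidation and aggregation, and losing either epitope loses the sandwich signal. EDTA inhibits only some proteases, and the inhibitor cocktail arrives after thawing, six months too late. A few percent a month seems entirely credible. Passing controls don't reassure me, since controls kept colder, or made recently, only show that the assay worked.

I would read the rise as most likely storage loss in the enrolment samples. Before starting, I'd switch to single-use aliquots at -80°C. To confirm the cause, I'd split fresh blood from several donors between -20°C and -80°C and compare aliquots side by side at baseline and one, three and six months, expecting about a quarter less signal at -20°C by the end. If the samples were already collected, I'd move them to -80°C, avoid claiming a biological increase or applying a blanket correction, and collect new pairs.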